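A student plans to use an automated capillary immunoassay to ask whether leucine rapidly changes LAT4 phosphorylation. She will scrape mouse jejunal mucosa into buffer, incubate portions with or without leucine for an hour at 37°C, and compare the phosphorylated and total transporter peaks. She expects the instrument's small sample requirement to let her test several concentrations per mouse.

A fragile transporter would be spending a warm hour in scraped mucosa before reaching the instrument.

1. Can sensitive detection make up for that starting material?

No detector restores degraded protein. On Western blots, LAT4 from scrapings can be too degraded to quantify, while washed villi work, though the scraping itself may not be to blame. She should start from villi and verify a specific full-length peak on her instrument against knockout tissue.

2. How should she obtain them?

At 0–4°C, she should wash opened intestinal pieces three times in calcium- and magnesium-free PBS, rotate them with 2 mM EDTA for 30 minutes, and dislodge villi by inversion in fresh PBS. Protease inhibitors belong at collection and lysis. Because she is treating live villi, phosphatase inhibitors must wait until lysis, so that they don't distort the response.

3. Can she keep the one-hour treatment?

She cannot, because LAT4 degrades in isolated villi too, making 20 minutes at 37°C the upper limit. She should treat washed villi and their controls for about 10 minutes, then chill and lyse them.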